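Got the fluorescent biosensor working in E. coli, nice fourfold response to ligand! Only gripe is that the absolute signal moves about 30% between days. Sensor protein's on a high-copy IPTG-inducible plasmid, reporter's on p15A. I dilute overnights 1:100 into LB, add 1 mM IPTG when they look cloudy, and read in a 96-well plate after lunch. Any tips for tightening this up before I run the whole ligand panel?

The likeliest source of that drift is timing, since "cloudy" and "after lunch" let both induction density and expression time wander. I'd fix those first.

- Start overnights from fresh colonies, grow them for about 16 hours with both antibiotics, and dilute to OD600 0.02 in one batch of medium.
- Induce at a measured OD, say 0.3, add ligand at a set time, and read after a fixed interval. One kinetic run will show where the response is steadiest.
- Try 0, 25, 50, 100, 250 and 1,000 µM IPTG, and take the lowest dose with a full, reproducible response. Full induction from a high-copy plasmid often burdens cells and favors low expressers.
- Fix the gain, volume and temperature, subtract blanks, and divide fluorescence by OD. Fill the edge wells with medium to limit evaporation.
- Put no-ligand and saturating reference-ligand controls on every plate, matching the solvent throughout, and report responses relative to those.

Run just those controls on three days, with a dye standard such as fluorescein for GFP to separate reader drift from biology. If the cells still vary, switch to M9 with glycerol and casamino acids, which has lower background than LB. If the fourfold response holds, go ahead with the panel, because some drift in absolute signal is normal.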